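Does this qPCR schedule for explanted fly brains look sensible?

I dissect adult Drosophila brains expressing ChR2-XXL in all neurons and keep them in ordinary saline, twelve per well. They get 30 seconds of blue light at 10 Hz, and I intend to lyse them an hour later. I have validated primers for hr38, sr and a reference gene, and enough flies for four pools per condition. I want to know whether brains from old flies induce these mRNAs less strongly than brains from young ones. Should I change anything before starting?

Harvest at 60 minutes, as you planned. That interval becomes a problem when dissected brains are depolarized with high KCl, where induction is slower and needs about 90 minutes. Your brains are driven by light, and optogenetic firing gives clear induction within the hour even in explants. Dissection alone is no reason to wait longer.

1. Prepare stimulated and unstimulated pools for each age. Work under dim red light, because ChR2-XXL is very sensitive, and alternate the ages during dissection so that neither waits longer in saline.
2. Lyse some freshly dissected pools of each age as well. These show what incubation itself does to expression.
3. Deliver the light, keeping the unstimulated wells dark in the same saline at the same temperature. Stagger the starts so that every well can be lysed promptly at its own 60-minute mark.
4. Measure hr38 as the main marker, with sr as support, and check that your reference gene is stable across ages and treatments.
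5. For each pool, calculate ΔCt as target Ct minus reference Ct. Within each age, subtract the mean stimulated ΔCt from the mean ΔCt of the time-matched dark pools. With efficient primers, fold induction is 2 raised to that shift, so three cycles means eightfold.
6. Compare the shifts with the scatter between replicate pools, then test the interaction between age and light on the ΔCt values. That interaction addresses whether old brains respond differently.

Explants may respond less strongly than living flies, so judge success against your own controls. Also remember that whole-brain measurements can hide cell types that behave differently. If you later want to claim that an age effect applies to neuronal activity in general, confirm it with a second stimulus. For the present question, your schedule can stay as it is.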